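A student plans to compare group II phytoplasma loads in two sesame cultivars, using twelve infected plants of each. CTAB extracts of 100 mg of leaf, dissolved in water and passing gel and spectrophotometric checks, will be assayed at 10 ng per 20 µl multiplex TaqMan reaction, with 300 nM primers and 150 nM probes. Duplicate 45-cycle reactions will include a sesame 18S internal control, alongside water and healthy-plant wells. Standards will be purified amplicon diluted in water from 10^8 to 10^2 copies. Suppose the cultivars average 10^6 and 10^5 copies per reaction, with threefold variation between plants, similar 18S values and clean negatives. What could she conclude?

Let's imagine the tenfold difference proved wrong despite good controls, and ask where it could have come from. The standards are amplicon in water, so they never experience plant extract or a competing 18S reaction.

We can start with inhibitors. To invent the gap, one cultivar's extracts would have to delay phytoplasma detection by about 3.3 cycles. With only 10 ng of clean DNA and similar 18S values in the same tubes, that is unlikely.

Competition deserves more thought. We have roughly 30,000 sesame genome copies, giving perhaps ten million or more 18S targets, so that reaction leads by several cycles. However, 300 nM primers cap a short product at roughly a tenth of the usual nucleotide supply, and each target has its own primers and probe. Accumulated product could still slow the polymerase, but this chiefly threatens scarce, late targets, and ours are abundant. With equal 18S in both cultivars, it might stretch the gap somewhat but would not create or reverse it. Running a few extracts in singleplex would check the size.

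Both means sit well inside the standard range. Taking threefold variation as the standard deviation on a log scale, twelve plants each gives us a 95% interval of roughly fourfold to 25-fold.

She can conclude that the first cultivar carries about ten times more phytoplasma DNA per unit of plant DNA in the sampled leaves. That is consistent with the second restricting multiplication, although load alone does not establish resistance.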